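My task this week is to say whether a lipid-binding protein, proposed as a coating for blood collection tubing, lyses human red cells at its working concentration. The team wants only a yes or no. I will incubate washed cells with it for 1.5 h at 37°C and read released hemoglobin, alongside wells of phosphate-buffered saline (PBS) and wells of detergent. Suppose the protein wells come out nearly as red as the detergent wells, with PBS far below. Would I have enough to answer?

A PBS well in this assay can contain real lysis. Human red cells are reported to break down noticeably in that buffer alone on a warm microplate, and the implication is that bovine serum albumin (BSA) lessens it. That matters when a protein reads about the same as PBS, because it might be suppressing background and adding damage of its own. There I would want both baselines. If they disagreed, I would need a second inert protein to match BSA before trusting the lower one.

My supposed result is nowhere near that region. The protein has released almost all the hemoglobin, and PBS has released far less. If the proper zero lies below PBS, the protein's effect only gets larger. Choosing between baselines could shift a percentage, but nobody has asked me for one.

I just need to see that the replicates agree and that the detergent wells have lysed fully. With that result, I will keep PBS as my control and tell the team that yes, the protein is hemolytic.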